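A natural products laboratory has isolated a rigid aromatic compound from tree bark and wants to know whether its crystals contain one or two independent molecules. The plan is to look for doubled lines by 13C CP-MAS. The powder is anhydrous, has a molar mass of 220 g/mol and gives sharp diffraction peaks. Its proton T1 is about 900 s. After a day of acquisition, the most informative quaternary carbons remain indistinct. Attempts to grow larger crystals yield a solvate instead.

Start from where the carbon signal originates. Cross-polarization borrows magnetization from protons, which recover a fraction 1 − exp(−d/T1) during a delay d. A session of length t holds t/d scans, so signal-to-noise follows that fraction multiplied by √(t/d). The best delay is about 1.3 T1, which here allows only about 74 scans a day. Pulsing faster just saturates the protons.

At the best delay, sensitivity varies as 1/√T1. Going from 900 s to 1 s would therefore be worth a factor of thirty.

Unpaired electrons relax nearby protons quickly, and spin diffusion can pass that effect through a crystal. For a domain of radius R and diffusion coefficient D, T1 ≈ R²/(π²D). This is probably why vigorous dry milling with a copper salt can give a T1 near one second without dissolution or a change of polymorph. Do not reject the approach on a calculated T1, because guessing R five times too large inflates the answer twenty-fivefold.

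The procedure follows from this reasoning.

1. Save a reference diffractogram and some original powder.
2. Weigh anhydrous CuCl2 as sample mass × (134.45/M) × x/(1 − x). With molar mass M = 220 and mole fraction x = 0.016, this is 1.0 mg per 100 mg.
3. Ball-mill the dry mixture for 30 minutes at 30 Hz.
4. Compare diffractograms. If another phase or an amorphous background appears, start again under milder conditions.
5. Measure saturation recovery at logarithmic intervals over 0.01–30 s, adding several much longer waits. If a slow component persists, increase the milling or copper, then reinspect structure and linewidths.
6. Collect the spectrum with a delay of 1.3 T1 and count the lines.

Success across different compounds is not established, and metastable forms or compounds that bind copper may change. Check any doubling against the strongest lines of the untreated powder, which also show whether broadening has hidden a splitting.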